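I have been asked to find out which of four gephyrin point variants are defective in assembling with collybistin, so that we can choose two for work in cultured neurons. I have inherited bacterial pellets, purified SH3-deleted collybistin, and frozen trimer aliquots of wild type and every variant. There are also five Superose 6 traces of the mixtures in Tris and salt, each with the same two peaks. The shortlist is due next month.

Normally I would rank the variants against wild type from these traces, but wild type has no complex to lose here. Isolated trimers don't hold collybistin through a column in plain buffer, even with SH3 gone. A harmless variant and a dead one would look alike.

I need a working reference first, so I'll return to the pellets and collect the higher oligomers around 1.2 MDa as well as the trimers. Each pool gets collybistin, once without lipid and once with Folch I brain extract from a stock in 1% dodecyl maltoside. I'll aim for 17 µM per protein and lipid, leave the tubes on ice for 30 minutes, and spin before loading. The lipid runs get 0.01% detergent, as do controls of each protein with micelles.

Wild type should reach the void with either oligomers or lipid, and most strongly with both. Only then will I rank void heights, confirming both proteins on gels. I must compare matching pools, because wild-type oligomers against variant trimers would manufacture a defect. Gephyrin made in neurons may behave differently, so my shortlist remains a prediction for those cultures to test.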